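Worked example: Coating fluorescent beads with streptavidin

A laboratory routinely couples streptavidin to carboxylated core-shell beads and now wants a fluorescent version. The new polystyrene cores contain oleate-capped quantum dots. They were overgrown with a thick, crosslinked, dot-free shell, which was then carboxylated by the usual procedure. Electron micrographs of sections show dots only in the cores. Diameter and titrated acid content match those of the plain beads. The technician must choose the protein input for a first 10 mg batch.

The established recipe is the right starting point. Multiply the usual streptavidin input per milligram by ten, keep the bead concentration the same, and activate with EDC/sulfo-NHS as before. After coupling, quench, wash and apply the routine biotin-binding check.

The reasoning depends on where the dots are. When oleate-capped dots are swollen into carboxylated beads, or are present as the carboxylated surface forms, they tend to gather at that surface. They appear to block coupling sites while contributing groups that still titrate. Neither the acid content nor experience with plain beads then predicts capacity, which has to be measured on the loaded beads by binding a reporter, releasing it and reading the supernatant.

In this example, the dots were enclosed before any surface carboxyls existed, and the micrographs confirm that they stayed enclosed. They have no contact with the groups that will react. Both kinds of bead present the same outer material over the same area, so their matching titrations can be read in the ordinary way, as evidence of consistent carboxylation. The fluorescent cores call for no additional capacity assay.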